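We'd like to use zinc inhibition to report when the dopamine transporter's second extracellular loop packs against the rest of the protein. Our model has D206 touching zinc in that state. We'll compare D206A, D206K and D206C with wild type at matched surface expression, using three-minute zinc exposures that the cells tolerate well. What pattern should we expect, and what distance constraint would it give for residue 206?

Best answer: Toxicity is the obvious worry with zinc, but your cells tolerate the exposure. I'd focus on the conversion of a functional change into a distance. That works only if the change comes from losing a native contact, whereas an engineered group can exert influence from elsewhere or make a contact of its own. With lysine and cysteine as those groups, you risk drawing residue 206 much too close to the metal and inventing a packed loop state.

You may find alanine indistinguishable from wild type, lysine about threefold less sensitive, and cysteine less sensitive still but more completely inhibited through the high-affinity site. Nobody has established why. Labs don't all agree about this site, so test the pattern with full curves, fitting both the high-affinity IC50 and its share of inhibition.

If it appears, it gives you no distance constraint. The two shifts can't stand in for the missing alanine effect, which makes contact doubtful even though some sites withstand losing a ligand. Compare your model with the zinc-bound cryo-EM structure, where D191 coordinates the metal and D206 is roughly 15 Å away. Add the corresponding D191 mutants, and anchor your loop only at a residue whose contact has structural backing.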